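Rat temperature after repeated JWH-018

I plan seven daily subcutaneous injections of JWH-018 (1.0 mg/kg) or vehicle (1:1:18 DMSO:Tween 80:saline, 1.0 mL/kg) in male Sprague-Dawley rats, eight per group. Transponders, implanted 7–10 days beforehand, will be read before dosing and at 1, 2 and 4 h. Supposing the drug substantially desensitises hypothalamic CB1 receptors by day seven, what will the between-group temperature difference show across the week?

Handling and injecting a rat can raise its temperature by roughly 0.5–1 °C, and that response often fades with daily repetition. Could such habituation pass for tolerance? It would have to differ substantially between groups, yet both receive the same handling, solvent and injection schedule, so it largely cancels in the same-day comparison. The stress response is also mostly subsiding by 1 h, and transponders avoid the disturbance of a rectal probe. The vehicle delivers only 0.05 mL/kg each of DMSO and Tween 80, too little to rival the effect of a potent cannabinoid agonist.

The between-group difference will therefore track the drug's effect, and it should shrink across the week. On day one, JWH-018 will activate CB1 receptors in thermoregulatory circuits, including the preoptic hypothalamus, making treated rats clearly colder than controls. A rough expectation is 1–3 °C, greatest at the 1 or 2 h reading and recovering by 4 h.

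As those receptors desensitise, the same dose will produce less signalling, so the fall will become shallower and probably shorter. Pre-dose temperatures should remain similar between groups, because the acute effect wears off well within a day. By day seven, substantial desensitisation should leave a small post-injection difference, possibly indistinguishable from zero with eight rats per group. That narrowing gap is tolerance to the hypothermic effect of JWH-018.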